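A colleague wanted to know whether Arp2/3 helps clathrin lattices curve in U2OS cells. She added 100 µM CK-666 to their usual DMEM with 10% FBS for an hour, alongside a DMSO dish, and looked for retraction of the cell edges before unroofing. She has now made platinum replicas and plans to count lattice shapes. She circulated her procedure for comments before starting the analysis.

The main weakness is the treatment medium. With 2–10% serum present, cells keep a great deal of branched actin despite CK-666, so her counts are likely to understate its role. Serum might inactivate the compound or stimulate Arp2/3. Edge retraction offers no assurance about the networks beside lattices.

The support for this concern is qualitative, but she can check it today by scoring the share of lattices that touch branched actin in each group. If such contacts are common after treatment, similar shape counts would settle nothing.

For the repeat, she should keep attached cells in DMEM with 0.1% FBS for around 18 hours. Treatment should then last 4 hours at 37°C in L-15 with 0.1% FBS and 200 µM CK-666, without added CO₂. That requires 4 µL of 100 mM stock in 2 mL. One control should receive the same media with 0.2% DMSO, and another should stay in 10% FBS. The first is her proper comparator, since low serum by itself makes flat lattices somewhat larger and more numerous.

Coverslips should go directly into ice-cold 100 mM PIPES-KOH, pH 6.9, containing 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin, followed by one second of sonication and immediate fixation in 2% glutaraldehyde. A rinse in warm growth medium could bring branches back within 30 seconds.

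She should then repeat the contact scoring. Networks should persist in controls and be missing from most treated lattices, although unbranched filaments will survive. Only then should she count and measure flat, domed and spherical lattices, expecting a shift toward large, flat ones. Fluorescence in intact cells should confirm the enlargement.

The regimen can produce rods, probably of actin and cofilin, that may signal stress. If cells detach, she can omit overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If they cannot bear low serum, she should keep the serum and call the inhibition partial.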